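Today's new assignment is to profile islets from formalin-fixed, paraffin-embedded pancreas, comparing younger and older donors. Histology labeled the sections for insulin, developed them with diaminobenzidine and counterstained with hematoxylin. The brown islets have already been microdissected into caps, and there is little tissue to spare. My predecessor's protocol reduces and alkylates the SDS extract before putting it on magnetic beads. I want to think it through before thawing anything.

With stained archival tissue, my first question is which dyes are present. H&E is the combination that would make me rearrange things. Treating that kind of extract with DTT and iodoacetamide can forfeit most of the peptide, apparently through eosin, so its proteins should be washed beforehand.

These islets carry diaminobenzidine and hematoxylin, and no eosin was applied. A nuclear stain by itself does not produce the loss, and diaminobenzidine has little effect on protein identifications. I have no reason to alter the inherited order.

So I will reverse the crosslinks, then reduce and alkylate in the extract. Each sample gets 200 µg of SP3 beads, the amount for microdissected material, followed by 2.5 volumes of acetonitrile and 10 minutes of shaking. After the ethanol and acetonitrile washes, trypsin goes in at 1:50 overnight at 37 °C, with the same again for four hours. I will finish with our normal peptide clean-up and fluorescence assay, and I will mix younger and older donors within every batch.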